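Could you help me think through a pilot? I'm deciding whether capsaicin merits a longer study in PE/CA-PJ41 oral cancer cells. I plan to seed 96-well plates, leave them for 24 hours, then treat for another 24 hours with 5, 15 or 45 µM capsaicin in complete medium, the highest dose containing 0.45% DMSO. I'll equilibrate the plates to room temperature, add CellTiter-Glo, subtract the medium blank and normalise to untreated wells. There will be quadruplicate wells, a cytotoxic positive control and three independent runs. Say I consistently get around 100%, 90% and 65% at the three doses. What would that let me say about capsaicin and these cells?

CellTiter-Glo responds to ATP, so I read 65% as about a third less ATP per well. That could mean fewer cells or less ATP in each. Capsaicin can impair mitochondrial respiration at tens of micromolar, and slowed division alone could produce this drop in 24 hours, so nothing need have died.

What would I see if capsaicin were inert? If the doses come from one stock, DMSO rises through 0.05%, 0.15% and 0.45%, and untreated wells don't account for it. Solvent could therefore give a downward trend. However, 0.45% for a day typically costs a cancer line roughly 0–10%, so I would expect something like 100%, 100% and 95%. Reaching 65% would take unusual sensitivity, although solvent could inflate the effect.

I would conclude that the 45 µM treatment lowers ATP per well by about 35%, probably mostly through capsaicin, which justifies a longer study. I would make little of the 90%, and claim neither killing, cancer selectivity nor an IC50. To put a number on capsaicin's own contribution, I would bring every dose to 0.45% DMSO and normalise to matching vehicle wells, then use cell counts and a death stain in the follow-up.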